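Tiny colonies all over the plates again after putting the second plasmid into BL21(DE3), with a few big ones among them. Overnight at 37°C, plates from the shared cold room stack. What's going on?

If you are selecting with ampicillin, these are probably satellites. The big colonies are true transformants whose β-lactamase destroys the drug, and old plates make it worse.

Tiny colonies clustered around big ones support that, while an even scatter suggests weak plates or the wrong antibiotic. Restreak a few of each size on fresh plates containing both drugs. If only the big ones grow, confirm both plasmids by PCR and carry on.

Next time, pour your own with carbenicillin at 100 µg/mL in place of ampicillin, include a no-DNA control, and stop at 16 hours.

If the tiny ones regrow too, suspect toxic leaky expression, in which case the big ones may be mutants. Add 1% glucose, grow at 30°C, and check that the two origins are compatible.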